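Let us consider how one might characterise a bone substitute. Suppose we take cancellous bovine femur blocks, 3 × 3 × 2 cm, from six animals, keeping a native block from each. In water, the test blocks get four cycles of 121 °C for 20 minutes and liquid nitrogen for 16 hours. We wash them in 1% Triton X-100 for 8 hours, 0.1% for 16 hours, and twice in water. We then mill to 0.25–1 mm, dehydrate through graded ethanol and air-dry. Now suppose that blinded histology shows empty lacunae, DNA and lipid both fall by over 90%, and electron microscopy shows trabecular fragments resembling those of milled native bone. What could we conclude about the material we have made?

Each of your readouts sees something different, so I would ask what a failed preparation would look like in each.

Lacunae can appear empty because cells drop out during sectioning, and DNA can read low because heat denatures it or mineral retains it during extraction. Those effects could exaggerate the DNA reduction, particularly with a dye specific for double strands. However, the native blocks control for sectioning losses, and retained cells would generally leave stained debris and lipid. Three different measurements agreeing, after heat, freezing and detergent, make real removal much the likeliest explanation.

The processing might also damage the trabeculae. Serious damage would show as crumbling, extra cracks or eroded surfaces relative to milled native bone, which is the right comparator because it shares the milling damage. Bone mineral tolerates these temperatures and solvents well, and your microscopy would argue directly against such destruction. That resemblance mostly reflects the mineral, though, and would persist even if autoclaving had denatured collagen and inactivated growth factors, as it probably would to a substantial degree.

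You could conclude that you have made largely decellularised, defatted bovine bone granules that retain the trabecular fragment morphology of milled native bone. That claim applies at the 0.25–1 mm scale, since milling breaks up the block's connected pore network. Report residual DNA per dry mass alongside the percentage fall. Native collagen, strength, immune compatibility and performance as a graft would each need their own tests.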